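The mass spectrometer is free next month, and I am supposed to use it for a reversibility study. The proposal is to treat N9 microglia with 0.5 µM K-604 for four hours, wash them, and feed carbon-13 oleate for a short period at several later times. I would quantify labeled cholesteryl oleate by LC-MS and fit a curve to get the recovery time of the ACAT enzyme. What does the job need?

Each peak in these data would arise from living cells taking up oleate, converting it to oleoyl-CoA and joining it to whatever cholesterol ACAT can reach. So this is an intact-cell oleate pulse with a different detector. In N9 cells, K-604 washout sends that process well above vehicle, possibly because extra cholesterol has collected around the enzyme. The spectrometer would faithfully record the excess, and my fit would mix it up with recovery.

What the job needs most is a change in where the reaction happens. I should run it on lysates in mixed micelles with surplus cholesterol. Earlier K-604 inhibition stays detectable there, even after detergent and dilution.

1. I'll set up drug and vehicle cultures in six-well plates, and take the first pairs before any washout to define the inhibited level.
2. I'll put the others through identical washes and take pairs after 30, 60 and 120 minutes in drug-free medium.
3. For lysis, I'll use 75 µL per well of 50 mM Tris, 1 mM EDTA, 1 M KCl and 2.5% CHAPS, with protease inhibitors, keeping some lysate to measure protein.
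4. I'll mix 10 µL of each sample with 100 µL of micelles prepared at 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate.
5. Radiolabeled oleoyl-CoA will start the reaction, which gets ten minutes at 37°C.
6. I'll extract into two parts chloroform to one part methanol, run TLC and count the cholesteryl ester.
7. I'll divide each activity by milligrams of protein and state it as a percentage of its vehicle partner.

I expect that curve to level off at vehicle after roughly an hour. The LC-MS design would be useful if we later want to know how much ester the living cells make. For the recovery time, I'm booking the scintillation counter and making micelles.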